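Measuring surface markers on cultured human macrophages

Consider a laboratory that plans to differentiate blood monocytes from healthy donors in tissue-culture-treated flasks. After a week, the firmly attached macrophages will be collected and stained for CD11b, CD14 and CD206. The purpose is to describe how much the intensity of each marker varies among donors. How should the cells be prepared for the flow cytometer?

Compare an enzymatic harvest with an enzyme-free one for every marker before committing the donor series to either. Simply warming the flasks until the cells release gives no way to separate phenotype from the effects of collection.

The concern comes from mouse bone marrow macrophages grown in GM-CSF on treated dishes. In those cells, Accutase for 5 minutes at room temperature followed by 10 minutes at 37°C shifts CD11b intensity somewhat. Ten minutes at room temperature alone leaves CD11b comparable to an EDTA harvest, although F4/80 still differs moderately. For human macrophages, the shift is a risk to check, and the room-temperature digestion is only the first thing to try.

Begin by seeding replicate flasks from the same donor, so that donor differences cannot be confused with harvest differences. Use the plastic intended for the main experiment, since changing the surface can change the cells.

Rinse one set, add Accutase for 10 minutes at room temperature, and gently scrape off the remaining cells. Incubate a second set in EDTA for 15 minutes on ice, then scrape. If the laboratory would like to use warm digestion, include it as a third set.

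Count each suspension and measure its viability. Stain equal cell numbers with a viability dye and the antibody clones chosen for the study, and acquire them at the same settings. Within matched live-cell gates, compare median intensities for CD11b, CD14 and CD206 separately.

A difference greater than the variation among replicate flasks shows that the marker's readout depends on harvesting. It does not reveal which value is correct, because EDTA with heavy scraping can itself damage cells.

Where the harvests agree and live recovery is adequate, adopt the room-temperature digestion for all donors. For any marker on which they disagree, carry both harvests forward and report both values.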